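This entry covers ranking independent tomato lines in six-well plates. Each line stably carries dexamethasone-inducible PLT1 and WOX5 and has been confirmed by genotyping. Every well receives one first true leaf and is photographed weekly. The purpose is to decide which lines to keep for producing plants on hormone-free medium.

Induce one small patch of each leaf with a bead. Filling wells with 10 µM dexamethasone medium is easier, but it yields a carpet of globular structures that never form cotyledons. The fewer embryos induced by beads can grow into plants.

1. Drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. The calcium sets each drop into a bead.
2. Soak the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8, to replace the gelling solution.
3. Load them in the same medium plus 10 µM dexamethasone. Two hours in excess solution is a starting guess.
4. Fill the wells with solid medium lacking both hormones and dexamethasone, then add the leaves. This matters most, because the bead must be the only source of inducer.
5. Set a bead on each upper (adaxial) surface. Number and duration are unsettled, so begin with one and leave it until embryos show.
6. Give each line solvent-only beads to reveal background growth, and a few wells of dexamethasone medium to check the benefit. Support for beads is qualitative, and they may work simply by lowering the total dose.
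7. Inspect at around four weeks. Try fresh beads if nothing responds, since induction may be too weak. If packed globules stall, try earlier removal or a lower loading concentration.
8. Transfer cotyledonary embryos to inducer-free medium to grow on. Budget roughly eleven weeks from induction to shoots.
9. Rank lines by cotyledonary embryos and rooted plants per explant. Counting globules in the photographs would reward growth that never yields a plant.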